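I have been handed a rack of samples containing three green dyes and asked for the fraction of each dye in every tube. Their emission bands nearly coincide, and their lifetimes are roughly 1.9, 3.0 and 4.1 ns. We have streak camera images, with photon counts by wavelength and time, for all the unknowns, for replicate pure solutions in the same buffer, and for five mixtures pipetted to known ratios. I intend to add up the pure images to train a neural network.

Above all, I must give every wavelength's decay the same starting height and discard the dim wavelengths. That means computing X(λ,t) = M(λ,t)/A(λ), where M is the background-subtracted image, cropped from the peak, and A is its own peak height at that wavelength. Division would magnify noise in the wings, so one fixed mask will exclude channels where replicate lifetimes scatter widely.

My instinct was to divide each image by its overall maximum. But that keeps the slight spectral differences, which a network learns readily and real mixtures may not reproduce. It could then inflate one dye and erase another while scoring beautifully on synthetic data.

Order matters too. I will divide the references by concentration at matched exposure, sum varied replicates across all compositions, and only then mask, scale and flatten. Scaling first would corrupt the labels. The unknowns get identical processing.

The evidence for this default is narrow, so I will try both scalings on my five known mixtures. For dyes with clearly different spectra or similar lifetimes, I would keep the spectral shape.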